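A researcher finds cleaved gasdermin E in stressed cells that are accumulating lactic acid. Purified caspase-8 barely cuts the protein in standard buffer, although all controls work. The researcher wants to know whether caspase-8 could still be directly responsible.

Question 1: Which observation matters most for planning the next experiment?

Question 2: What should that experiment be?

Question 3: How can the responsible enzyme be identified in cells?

Answer 1: The lactic acid suggests acidified cells. Standard buffer can then underestimate cleavage, because caspase-8 cuts gasdermin E distinctly better at pH 6.5.

Answer 2: Before varying dose, incubate 2 µM substrate with and without 100 nM enzyme at pH 7.4, 7.0 and 6.5. Compare cleavage at 0, 30 and 120 minutes, then match the assay to measured intracellular pH.

Answer 3: Deplete caspase-8 and caspase-3 separately, since both cut at Asp270. Caspase-8 apparently bypasses caspase-3 after acidification, but the evidence is slim and needs this check.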